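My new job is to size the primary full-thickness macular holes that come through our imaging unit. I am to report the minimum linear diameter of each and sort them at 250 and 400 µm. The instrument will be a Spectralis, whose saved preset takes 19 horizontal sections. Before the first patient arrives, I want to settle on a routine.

That preset is what catches my eye. Compared with radial scanning, it comes out around 50 µm smaller on average and regroups about one hole in five. Practice won't help me, because experts get the same shortfall. I would want its values if I had to match a protocol or comparison built on them, but I don't. So I will manually center 24 radial sections on each hole, pick the widest, and measure its narrowest gap parallel to the pigment epithelium, excluding any operculum. Every diameter I report will have "radial" written next to it.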